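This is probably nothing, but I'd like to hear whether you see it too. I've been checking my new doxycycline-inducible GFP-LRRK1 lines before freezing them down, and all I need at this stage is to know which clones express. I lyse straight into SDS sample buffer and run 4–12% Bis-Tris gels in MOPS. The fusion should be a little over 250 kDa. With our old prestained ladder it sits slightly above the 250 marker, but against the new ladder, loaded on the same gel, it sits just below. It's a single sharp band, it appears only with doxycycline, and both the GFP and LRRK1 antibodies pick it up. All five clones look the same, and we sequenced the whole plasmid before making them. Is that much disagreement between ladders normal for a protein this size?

Yes, that's normal. The dyes on prestained markers alter their migration, so apparent sizes vary between ladders and buffer systems, especially around 250 kDa, where the gel resolves poorly. A single sharp, doxycycline-dependent band recognised by both antibodies is convincing evidence that all five clones express your fusion. Note which ladder you used and go ahead and freeze them down.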